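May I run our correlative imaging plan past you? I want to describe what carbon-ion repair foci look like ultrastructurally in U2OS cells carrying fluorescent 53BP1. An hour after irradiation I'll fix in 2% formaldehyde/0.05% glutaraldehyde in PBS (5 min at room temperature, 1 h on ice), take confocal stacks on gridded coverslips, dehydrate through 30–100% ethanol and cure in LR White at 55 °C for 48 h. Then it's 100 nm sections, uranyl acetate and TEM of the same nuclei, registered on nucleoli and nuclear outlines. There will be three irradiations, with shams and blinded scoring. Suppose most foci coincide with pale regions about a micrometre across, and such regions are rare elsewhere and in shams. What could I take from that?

I first ask whether processing could make these patches. PBS and cold can alter chromatin packing, although crosslinking has begun before the ice. The light fixation may leave some soluble material unanchored, ethanol extracts and shrinks, and LR White monomer and the warm cure can add to both. Confocal illumination could do local damage around the fluorophore, but ordinary imaging of fixed cells should not remove a micrometre of material. Shams cannot wholly exclude selective extraction, since they have few foci. Still, general processing damage would appear throughout irradiated and sham nuclei. To empty only the foci, it would need material that already differed there, so it could exaggerate the pallor but is unlikely to invent the correspondence.

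Next I consider shrinkage and knife compression. Registration on nucleoli and outlines should leave errors of roughly a few hundred nanometres laterally, with more in depth. That could explain some missed matches, but it would weaken coincidence with micrometre-wide targets rather than create it.

The stain sets the more important limit. Uranyl binds RNA and proteins as well as DNA, and ribonucleoproteins provide a substantial share of nucleoplasmic contrast. A compartment full of repair proteins that excluded RNA could look pale while holding as much DNA as its surroundings. This leaves your description intact, but it would matter if you equated pallor with chromatin opening.

I would conclude that, one hour after carbon ions, most 53BP1 foci correspond to distinct, radiation-associated domains about a micrometre across that bind less uranyl than the surrounding nucleoplasm in this preparation. That is a sound answer to your descriptive question. To go further and claim decondensation or DNA loss, you would need a DNA-selective stain such as osmium ammine on adjacent sections, ideally alongside an RNA-selective one.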